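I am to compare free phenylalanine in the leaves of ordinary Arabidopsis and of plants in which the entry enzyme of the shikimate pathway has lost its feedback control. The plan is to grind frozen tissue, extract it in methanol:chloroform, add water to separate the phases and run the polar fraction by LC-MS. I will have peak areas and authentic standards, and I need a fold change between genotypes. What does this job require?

These plants will be loaded with arogenate, the acid- and heat-labile precursor of phenylalanine. About half of it turns into phenylalanine in an unbuffered preparation, so my reading could be up to six times too high. Taking a ratio won't rescue me, since the error follows each genotype's proportion of arogenate to phenylalanine. Nor would good standard recovery expose it.

I need alkali at two stages, which holds conversion to 1–5%. Working on ice and spinning at 4 °C, I'll extract 30–40 mg for an hour in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline. After spinning, 175 µL of supernatant gets 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10. I'll vortex, spin, freeze-dry 250 µL of upper phase and redissolve it in 100 µL of 80% methanol with 1 mM NaOH.

Surviving arogenate also gives phenylalanine ions after the column, so I'll separate the pair by zwitterionic HILIC. Only the peak at the phenylalanine standard's retention time goes into my fold change.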